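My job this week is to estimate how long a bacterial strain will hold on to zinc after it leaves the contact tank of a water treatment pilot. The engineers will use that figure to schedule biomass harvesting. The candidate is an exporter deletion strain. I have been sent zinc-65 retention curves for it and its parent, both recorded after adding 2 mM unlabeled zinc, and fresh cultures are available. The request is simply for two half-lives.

I could divide ln 2 by each decay constant and finish today, but that assumes the 2 mM zinc merely revealed an existing release rate. It was also an exposure. If it swamped the mutant, inhibition or dilution of internal tracer could have prolonged label retention, and the engineers would harvest too late. A rate depressed by 40% would stretch the half-life by about two thirds.

First I need the concentration that halves growth (IC50) for each strain. The deletion could have lowered it a hundredfold or more. If 2 mM is near or above it, I cannot trust that curve for scheduling.

I will then repeat the chase at about a tenth of each IC50, keeping a large excess over tracer, and include an intermediate dose, the original dose and unchased cells. For each, I want total cellular zinc by ICP-MS at the start and end. Nothing in the radioactivity files can give me that.

A gentler chase lets more tracer back in. The fraction of uptake remaining is (Km + L)/(Km + L + U), with Km the uptake constant, L the tracer concentration and U the chase concentration. If that is sizable, my rate is a net one. A parallel 100 µM EDTA chase will curb uptake without loading the cells.

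Next I will fit C(t) = C0 × exp(−kt). I will compare k and retained fractions as well as k × C0, which is inflated whenever fitted C0 exceeds the measured load.

Wherever slower label loss accompanies soaring zinc content, I will mark the dose as overload and take the half-life from a lower one. Such cells might still be exporting plenty of unlabeled zinc.

The evidence behind this concern is slim, and the parent may be unaffected. I will send the half-lives with their doses and zinc totals, and check them against total zinc retention in the actual process water.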